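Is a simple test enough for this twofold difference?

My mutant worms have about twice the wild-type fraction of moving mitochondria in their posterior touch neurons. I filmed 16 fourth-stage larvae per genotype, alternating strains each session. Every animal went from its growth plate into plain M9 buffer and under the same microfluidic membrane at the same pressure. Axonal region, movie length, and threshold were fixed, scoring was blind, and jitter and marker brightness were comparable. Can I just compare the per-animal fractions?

Yes, you can. A twofold difference in this assay deserves a look at how the worms were held still, because 3 mM levamisole can by itself roughly double the moving fraction while slowing anterograde transport. That matters when one group gets the paralytic and the other does not, or when dosing differs between them. Your animals were all in plain M9 under the same membrane pressure, so there is no drug effect to separate out and no reason to add levamisole controls.

Divide the number moving by the total in each worm, giving 16 values per genotype. Plot them and, if their distributions look reasonable, use Welch's t-test. Report the difference with its confidence interval. Keep the worm as the replicate, since mitochondria sharing an axon are not independent.

If you also measured speed or flux, present each separately and by direction. Describe the restraint in your methods, and read a well-supported difference as an effect of genotype under those conditions.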